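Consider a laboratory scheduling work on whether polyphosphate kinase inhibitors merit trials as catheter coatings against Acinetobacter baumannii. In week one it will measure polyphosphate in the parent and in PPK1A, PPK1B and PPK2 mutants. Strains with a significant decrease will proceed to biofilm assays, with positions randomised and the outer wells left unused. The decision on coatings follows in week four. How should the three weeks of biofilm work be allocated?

Edge effects are the familiar worry in plate assays, but the layout already deals with them. The weak point is the gate between stages, which admits a mutant only if its product has fallen. Among enzymes that make the same substance, share of output and control of a phenotype can belong to different copies. A gate based on the first can exclude the copy responsible for the second.

In this schedule, the PPK1B mutant is likely to pass and the PPK1A mutant may be dropped. Three weeks could then go into showing that a polyphosphate-poor strain makes normal biofilm, and the coating project would be cancelled without the relevant enzyme having been examined.

Such a result would not rule out PPK1. Disruption of PPK1B can deplete polyphosphate and spare biofilm, while disruption of PPK1A can reduce biofilm with polyphosphate nearly unchanged. The evidence comes from one strain, the mechanism is unknown, and other laboratories' results are mixed, so the schedule should include a local check.

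Remove the gate. In week two, assay biofilm in all four strains, using translucent cells of matched passage. In week three, repeat with vehicle and an inhibitor verified against each purified enzyme, at a dose that spares growth. Reserve week four for confirming any defect with an independent allele. If no single mutant shows one, postpone the decision until combined mutants have been tested.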